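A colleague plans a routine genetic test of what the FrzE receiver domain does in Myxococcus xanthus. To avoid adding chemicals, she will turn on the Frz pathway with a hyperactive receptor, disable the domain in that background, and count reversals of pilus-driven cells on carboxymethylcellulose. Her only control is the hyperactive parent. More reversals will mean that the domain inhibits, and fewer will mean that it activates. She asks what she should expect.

She should expect a sharp drop in reversals, and her rule would turn that drop into the wrong conclusion. The domain is inhibitory. Disabling it raises reversals when the pathway is weakly driven, yet suppresses them under strong drive, whether that comes from isoamyl alcohol or a hyperactive receptor. It remains unclear whether excess signal disables the switch or the domain is needed for resetting.

Her design does avoid alcohol toxicity. Its weakness is that the receptor supplies just one level of drive, and a low rate at one level cannot distinguish too little signal from too much.

I would add a dose series in cells with the normal receptor. She should film the domain mutant, wild type and a pathway null at 0, about 0.04, 0.075 and 0.15% isoamyl alcohol, the last being where wild type plateaus. She should also confirm that the cells move and exclude stick-slip jerks from the counts.

If the mutant begins above wild type and ends below it, she should describe an inhibitor whose loss stops switching under strong drive, and present the receptor result beside the full curve.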